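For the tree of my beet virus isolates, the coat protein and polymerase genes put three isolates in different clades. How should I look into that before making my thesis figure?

Recombination is the likeliest biological explanation, but first check that the conflict is supported. Align each gene with MAFFT using identical isolates, then run IQ-TREE with model selection and 1,000 ultrafast bootstraps. Unless both placements reach about 95%, treat them as unresolved.

Next, check labels and remap the three isolates' reads. Mixed bases or abrupt coverage changes suggest mixed infection or a chimeric assembly, which cloning or long reads can resolve.

If they look clean, run whole genomes through RDP5, looking for breakpoints supported by at least four methods, and confirm by sequencing an amplicon across each junction. If the genes lie on separate segments, consider reassortment instead.

For the figure, show both trees side by side with support values and those isolates coloured, since concatenating would hide the conflict.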